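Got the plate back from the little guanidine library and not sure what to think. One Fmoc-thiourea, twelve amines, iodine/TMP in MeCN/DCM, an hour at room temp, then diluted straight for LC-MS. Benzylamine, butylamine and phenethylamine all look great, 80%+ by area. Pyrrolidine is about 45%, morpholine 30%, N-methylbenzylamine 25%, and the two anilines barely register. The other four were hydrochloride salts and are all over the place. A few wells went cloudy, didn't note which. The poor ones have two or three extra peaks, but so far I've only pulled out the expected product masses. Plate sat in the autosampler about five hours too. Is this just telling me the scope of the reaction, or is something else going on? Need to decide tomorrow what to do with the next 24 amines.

It is probably only partly scope. My first suspect is TMP, which despite its bulk can compete with secondary amines for the carbodiimide. Secondary amines also remove Fmoc, and five unquenched hours gave them time. The anilines are plausibly just unreactive, the salts incompletely neutralised or poorly soluble, and the cloudiness sulfur.

Search your existing data for the TMP adduct (thiourea plus 107), the same peak across the poor wells. Product minus 222, dibenzofulvene (strong UV, poor ionisation) and its adduct (amine plus 178) indicate Fmoc loss, whereas leftover thiourea or urea (thiourea minus 16) indicates poor coupling.

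Then rerun benzylamine, pyrrolidine, morpholine and one salt with 1.1 equivalents of amine, comparing TMP with N-ethylmorpholine (10 to 20 equivalents), which forms no stable adduct and spares Fmoc. It suits morpholino amines, but others need this check. Predissolve the salt with one extra equivalent of base per HCl. Quench at 10 and 60 minutes with dilute acetic acid and ascorbate, filter, and inject promptly.

Tomorrow, run the primary amines with TMP and that quench, adding secondaries and salts with the better base if they recover. Save anilines for a separate trial with EDC.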